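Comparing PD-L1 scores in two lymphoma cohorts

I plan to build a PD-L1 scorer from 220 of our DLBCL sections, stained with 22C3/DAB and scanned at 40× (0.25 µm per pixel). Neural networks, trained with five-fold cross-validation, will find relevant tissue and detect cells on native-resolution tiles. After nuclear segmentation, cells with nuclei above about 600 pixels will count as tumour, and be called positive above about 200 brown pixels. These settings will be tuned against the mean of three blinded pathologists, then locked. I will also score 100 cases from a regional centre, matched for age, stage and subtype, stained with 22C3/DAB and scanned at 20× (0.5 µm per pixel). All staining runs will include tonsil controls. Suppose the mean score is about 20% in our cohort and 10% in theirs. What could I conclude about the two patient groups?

Let's convert the thresholds into physical sizes. Our pixels cover 0.0625 µm² and theirs cover 0.25 µm², four times as much. The 600-pixel cutoff therefore means 37.5 µm² for us, a nucleus about 7 µm across, but 150 µm² for them, about 14 µm across. That excludes most ordinary DLBCL nuclei. Likewise, positivity needs 12.5 µm² of brown in our scans and 50 µm² in theirs.

So we are scoring an unusual subset of their cells against a much stricter staining requirement, with networks seeing everything at half the expected width. Selecting giant cells could push either way, but the brown threshold pushes scores down and could readily halve them. Cross-validation only tests our resolution, and tonsil controls check staining, so neither protects us.

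We can't conclude that the patient groups differ, because the gap is likely to be largely a scaling artefact. We should rescan their slides at 0.25 µm per pixel, or bring both cohorts to one resolution and revalidate with thresholds in µm². Downsampling our own scans to 0.5 µm and running the locked scorer would show the size of the bias. Pathologists should then check a subset of their cases before we compare.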